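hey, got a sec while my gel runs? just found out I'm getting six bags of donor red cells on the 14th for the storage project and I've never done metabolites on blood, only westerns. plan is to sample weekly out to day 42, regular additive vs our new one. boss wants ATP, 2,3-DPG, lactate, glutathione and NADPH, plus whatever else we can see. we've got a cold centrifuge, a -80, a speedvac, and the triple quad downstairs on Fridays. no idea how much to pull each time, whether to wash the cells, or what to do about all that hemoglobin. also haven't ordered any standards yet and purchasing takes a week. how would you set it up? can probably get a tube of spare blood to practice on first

I'd split each bag between the two additives, so every donor is their own control. Call the blood bank today, because you need the cells before additive goes in, plus matching small storage bags and sterile docking. Order standards today too: your five, GSSG, NADP+, ADP and AMP, labeled ATP, lactate and glutathione, N-ethylmaleimide (NEM), and a zwitterionic HILIC column if downstairs lacks one. Ask whether they have a polar metabolite panel for the extras.

Store at 1 to 6 °C, and pull 1 mL aseptically after gentle mixing on day zero and weekly, giving 84 samples. Don't wash, since metabolites shift while you do. Extract the whole suspension, measure hemoglobin for normalization and hematocrit, and spin the remainder for supernatant lactate and hemolysis.

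Solvent takes care of the hemoglobin. Add 50 µL of suspension to 950 µL of cold 40:40:20 acetonitrile/methanol/water containing 0.1 M formic acid and your labeled standards. Vortex hard, leave on ice for about three minutes, neutralize with about 80 µL of 15% ammonium bicarbonate, and spin cold at 16,000 g for ten minutes. Freeze the supernatant in aliquots at -80 and skip the speedvac, which costs you NADPH. For glutathione, mix a separate aliquot with NEM at about 20 mM before extracting, or it oxidizes and inflates GSSG. You'll measure the NEM adduct, so treat those standards likewise.

NADPH keeps poorly, so sample on Fridays if you can and run it and NADP+ that day from an unfrozen aliquot, with fresh standards. Run everything else in randomized batches at the end, with a pooled QC.

Use the spare blood to check spike recovery, a week's freezer stability and dilution, since ATP, lactate and 2,3-DPG may saturate the detector. Spike NADPH and NADP+ separately at extraction in both additives, and repeat late in storage, since unequal losses could pass for an additive effect. If 2,3-DPG tails badly, try 5 µM medronic acid in the mobile phase. It also largely disappears within two weeks in regular additive, so add a day 3 pull. Good luck with the gel!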